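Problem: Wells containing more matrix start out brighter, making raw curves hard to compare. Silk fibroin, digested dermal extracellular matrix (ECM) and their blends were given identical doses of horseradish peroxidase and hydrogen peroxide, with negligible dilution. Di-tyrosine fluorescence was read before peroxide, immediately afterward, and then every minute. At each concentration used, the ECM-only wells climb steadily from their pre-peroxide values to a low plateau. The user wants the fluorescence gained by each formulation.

**Likely cause:** ECM has its own fluorescence, so adding more raises the starting value.

**Check:** A starting value becomes misleading when enzyme and peroxide together reduce the ECM background. This shows up in ECM-only wells as an early fall, lasting around ten minutes, and those wells must then be zeroed at their lowest point. Here, the ECM-only wells received both reagents, covered every concentration, and were read often enough to catch a fall. They rose from the outset, so ordinary baseline subtraction is appropriate.

**Solution:**

1. Use each well's pre-peroxide reading as F(0).
2. Compute F(t) − F(0) for silk, ECM and blends alike.
3. Average the replicates and report the gains with their spread.

No further correction or repeat plate is needed. To see whether the components behave additively, plot each blend's gain next to the summed gains of its ingredients.

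**Note:** Rising fluorescence does not establish that a stable gel formed, so verify that separately. Look at the early ECM-only readings again whenever the batch or peroxide dose changes.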